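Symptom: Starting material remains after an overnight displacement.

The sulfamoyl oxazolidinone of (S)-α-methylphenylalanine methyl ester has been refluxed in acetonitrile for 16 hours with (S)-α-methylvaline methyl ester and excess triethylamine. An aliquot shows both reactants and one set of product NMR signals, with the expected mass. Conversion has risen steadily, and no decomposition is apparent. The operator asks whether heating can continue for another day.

Extended heating with base is a stereochemical concern when an amino ester carries an acidic hydrogen at its stereocentre. Loss and return of that proton is thought to invert the centre, giving diastereomers and doubled NMR signals. Such substrates are better converted to a sulfamoyl chloride without base and then coupled briefly, starting on ice.

Here, both partners are α-methyl amino esters. Each stereocentre bears a methyl group where that hydrogen would be, so there is no proton to remove and this path to inversion is closed. The single set of product signals can be taken at face value, and configuration gives no reason to change routes or prepare an opposite-enantiomer reference.

Continue the reflux. Slow reaction is unsurprising with such crowded amines, and rising conversion without decomposition supports giving it longer. Sample periodically and stop when the oxazolidinone is consumed or conversion levels off. Then cool, remove the solvent, and wash a solution of the residue with dilute acid and brine. Purify by chromatography and characterize the product in the ordinary way.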